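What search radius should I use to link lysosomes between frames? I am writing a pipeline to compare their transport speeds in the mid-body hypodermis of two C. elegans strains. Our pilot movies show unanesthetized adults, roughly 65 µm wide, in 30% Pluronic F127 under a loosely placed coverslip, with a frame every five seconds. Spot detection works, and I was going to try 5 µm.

Remount before choosing a radius, or your links will mostly be wrong. Loosely covered adults travel on the order of 120 µm between your frames, and 40 µm spacers only cut that to about a fifth. Put 30 µm beads in the cold F127 and press until the coverslip meets them. At about half their normal thickness, worms shift just 1–2 µm and recover well from ten-minute sessions.

This may not hold everywhere, as labs report differing results. Measure landmark displacement in several worms, register it out, and set your radius from the remaining lysosome steps.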